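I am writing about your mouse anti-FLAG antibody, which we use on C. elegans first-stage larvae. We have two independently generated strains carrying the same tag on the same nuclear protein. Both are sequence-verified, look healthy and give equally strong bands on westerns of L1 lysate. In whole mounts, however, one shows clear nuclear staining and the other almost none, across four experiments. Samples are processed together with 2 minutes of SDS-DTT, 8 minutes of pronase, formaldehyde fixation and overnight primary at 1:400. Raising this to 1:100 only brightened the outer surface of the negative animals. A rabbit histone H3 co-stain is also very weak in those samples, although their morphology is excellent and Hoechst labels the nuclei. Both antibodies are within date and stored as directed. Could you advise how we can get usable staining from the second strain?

The second strain is most likely under-permeabilised, since H3 also fails and Hoechst can enter animals that exclude antibodies. Even healthy strains can need very different pronase times, from about 7 to 30 minutes, for unknown reasons.

Return to 1:400 and time each tube separately, with your good strain as a control. Inspect a drop every few minutes, and stop when fragments and dust-like single cells start to increase. Confirm that H3 stains evenly in the intact animals. If nothing breaks up by 30 minutes, try extending fresh SDS-DTT to 3 or 4 minutes. Match pellet sizes and time since hatching, as both can affect digestion.

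Failing that, freeze-crack both strains on polylysine slides and fix for 5 minutes each in methanol and acetone at -20°C, which bypasses digestion. Before comparing FLAG intensity between strains, check that their H3 staining is similar.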